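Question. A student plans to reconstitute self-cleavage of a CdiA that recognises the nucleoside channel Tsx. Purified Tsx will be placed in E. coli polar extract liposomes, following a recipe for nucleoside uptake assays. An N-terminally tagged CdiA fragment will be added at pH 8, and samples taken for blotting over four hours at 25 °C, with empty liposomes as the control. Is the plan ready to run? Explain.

Model answer. The recipe was designed around the receptor's everyday function, whereas the experiment concerns a visitor that exploits it. Showing that a protein does its own work in some environment does not show that the visitor can complete its work there.

Nucleosides need only an open channel. CdiA must bind and then enter the membrane, probably by itself. The BamA-binding CdiA illustrates the risk: polar extract supports barrel folding by BamA, yet allows no detectable CdiA cleavage. The Tsx pair may behave likewise, although this is only a suspicion. If it does, both samples will be blank, and the student may wrongly infer that a cellular factor is missing.

The plan needs a lipid comparison first, because a bilayer that supports a receptor's own activity need not support its use by CdiA. Start with DMPC. With BamA, only saturated C10 to C14 phosphatidylcholines are known to work, and DMPC is best, giving over 70% cleavage against about a tenth without receptor. Those values cannot be assumed for Tsx. Try about 600 lipids per receptor at a steady 25 °C, then vary chain length and headgroup, keeping the extract as one condition. Prepare every lipid with and without Tsx, and adopt the one with the clearest receptor-dependent cleavage.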